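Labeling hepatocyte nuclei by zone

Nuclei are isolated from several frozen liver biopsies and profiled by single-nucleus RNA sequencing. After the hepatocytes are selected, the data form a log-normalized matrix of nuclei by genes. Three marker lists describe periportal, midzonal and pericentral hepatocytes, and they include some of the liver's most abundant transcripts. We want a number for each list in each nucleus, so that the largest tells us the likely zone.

A nucleus's reading for a gene reflects both that gene's typical abundance and the nucleus's own state and capture quality. Write it as x(g,i) = m(g) + d(g,i), where m is the mean across nuclei and d is the deviation in nucleus i.

Subtracting control genes reduces shared technical variation, giving:

score = (mean marker m − mean control m) + (mean marker d − mean control d).

Only the second term describes the nucleus. The first is a constant belonging to the list. Scanpy and Seurat draw controls from 25 expression bins, and because abundance has a long upper tail, genes in the top bin have very different means. The constant can therefore be large, even for lists sharing no genes. Neighboring zones differ only modestly in d, so the list with the largest constant may win throughout.

To remove that term, the controls must have the same mean as their marker. This requirement leads to Adjusted Neighborhood Scoring, the appropriate default here.

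1. Pool hepatocyte nuclei from every biopsy so that all share the same controls, and sort genes by m.
2. Set c = 100. Discard markers among the top c/2 genes, which have too few genes above them to be matched. If few markers survive, extend the list or lower c.
3. For each list, delete its genes from the ordering and calculate the rolling average of m over c consecutive genes.
4. Give each marker the window whose average is closest to its m.
5. In each nucleus, subtract each window's mean expression from its marker's expression, and average these differences.
6. Choose the zone with the largest result.

Because d averages to zero, each score should now average near zero, which provides a check. It also follows that scores are relative to the pooled nuclei and cannot prove that a zone was sampled.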